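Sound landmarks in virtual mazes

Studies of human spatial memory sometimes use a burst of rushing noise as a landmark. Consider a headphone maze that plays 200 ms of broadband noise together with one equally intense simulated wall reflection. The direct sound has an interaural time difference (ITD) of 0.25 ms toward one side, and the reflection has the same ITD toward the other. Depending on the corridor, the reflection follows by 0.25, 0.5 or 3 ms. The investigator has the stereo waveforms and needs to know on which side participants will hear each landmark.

The most important question is whether level differences agree across the whole spectrum. For reflection delay D and ITD magnitude T, plot 2|cos(πf(D+T))| against frequency f for the ear on the direct side, and 2|cos(πf(D−T))| for the other ear.

At 0.25 ms, the ear on the reflection's side is never weaker, so predict that side. At 0.5 and 3 ms, the advantage alternates between ears, so predict the direct side. Consulting only long-term phase and the levels near 500–750 Hz gives the wrong answer at 0.5 ms. The phase is neutral and that band favors the reflection by roughly 8 dB or more, but alternating level differences appear to exert little net pull.

The overlap also carries a timing bias. Cochlear filtering gives noise deep envelope fluctuations, and momentary ITDs tend to favor the earlier sound during rises. Estimate this bias as follows.

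1. Pass each ear's summed waveform through gammatone filters covering 0.2–1.5 kHz.
2. Obtain Hilbert envelopes and phases, and divide the interaural phase difference by 2πf to get momentary ITDs.
3. For each band and ear, convert the envelope's derivative to a score z, using its mean and standard deviation during the overlap.
4. Compute 1/(1+exp(−z)) for each ear and multiply the two weights.
5. Build weighted ITD histograms over the full burst, average across bands and about 100 noise samples, and inspect their shift and skew.

The unweighted overlap histogram should center near zero, and weighting should leave it unshifted for independent noises.

Emphasis on rises is a plausible explanation rather than an established mechanism. The listening evidence is limited to one ITD magnitude, so pilot other values and any delays between 0.25 and 0.5 ms. Calibrate perceived angles, allow reports of two images beyond roughly 4 ms, and test clicks or narrowband landmarks separately.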